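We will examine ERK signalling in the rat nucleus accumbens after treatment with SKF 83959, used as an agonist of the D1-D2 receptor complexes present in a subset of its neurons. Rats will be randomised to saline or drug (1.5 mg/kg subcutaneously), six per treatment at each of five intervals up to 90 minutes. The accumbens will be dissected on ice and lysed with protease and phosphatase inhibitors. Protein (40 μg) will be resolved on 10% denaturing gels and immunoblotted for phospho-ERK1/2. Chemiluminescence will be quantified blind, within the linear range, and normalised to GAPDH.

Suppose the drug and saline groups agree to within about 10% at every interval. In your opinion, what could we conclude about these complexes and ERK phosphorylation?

The main thing to consider is what happens at lysis, when the neurons of interest are pooled with all the other neurons, glia and terminals in the accumbens. Cells carrying both receptors are a minority, commoner in shell than core. If they supply roughly 5–15% of basal phospho-ERK, a 50% rise within them would lift your band by only about 3–8%. Even a doubling would give just 5–15%, which six rats per group would struggle to resolve. A substantial response could therefore fit inside your 10% agreement.

The drug also does more than its intended job. SKF 83959 is a partial agonist at ordinary D1 receptors and binds other targets, and its selectivity for the complex is disputed. Effects in the more numerous D1-only neurons could outweigh those you want. Close cancellation at all five intervals seems unlikely, however, so this would matter more for attributing a positive result.

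Handling has its own effects, since restraint and injection can activate ERK, while phosphatases keep working during dissection, before the inhibitors arrive. Your time-matched saline groups cover this reasonably well. With habituated rats and quick, uniform dissection, I would expect some added noise but no erasure of a large response.

You could conclude that this dose produced no large change in phospho-ERK, relative to GAPDH, across the whole accumbens at the times sampled. You could not conclude that the complexes do not regulate ERK, because dilution alone could give that result. To answer that question, I would stain for phospho-ERK in rapidly perfusion-fixed sections and score it cell by cell in neurons identified as expressing both receptors, for example by in situ hybridisation, keeping shell and core separate. Include cocaine as a positive control. If those neurons respond, test D1 and D2 antagonists and disruption of the complex before assigning the response to it.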